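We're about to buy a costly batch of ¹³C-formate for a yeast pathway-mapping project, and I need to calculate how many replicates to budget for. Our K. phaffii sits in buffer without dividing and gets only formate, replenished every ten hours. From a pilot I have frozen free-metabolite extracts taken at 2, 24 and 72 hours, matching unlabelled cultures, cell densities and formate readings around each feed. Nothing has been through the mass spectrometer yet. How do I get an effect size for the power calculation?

Most people would run the 72-hour extracts, expecting the strongest signal. By then, however, enrichment has often receded, probably because energy-starved cells replenish their pools from unlabelled biomass. You would underestimate the attainable effect and buy too much tracer.

Base both the calculation and the project on roughly 24 hours. First confirm that uptake was holding up, using formate lost between feeds divided by time and cell density. If it had already slumped, repeat the pilot with a harvest at that point.

Correct the areas for natural isotopes except those in the metabolite's carbon skeleton, convert them to fractions, and use fragments with controls within 5% of theory. Your effect, d, is control M+0 minus labelled M+0, and it must exceed measurement error and replicate scatter. With standard deviation s, about 16s²/d² cultures per group gives 80% power at 5% significance. Use an exact t-based calculation if that number is small.

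Run the late extracts too, since this timing is thinly documented. Look beyond methionine, which can retain label while other pools lose it.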